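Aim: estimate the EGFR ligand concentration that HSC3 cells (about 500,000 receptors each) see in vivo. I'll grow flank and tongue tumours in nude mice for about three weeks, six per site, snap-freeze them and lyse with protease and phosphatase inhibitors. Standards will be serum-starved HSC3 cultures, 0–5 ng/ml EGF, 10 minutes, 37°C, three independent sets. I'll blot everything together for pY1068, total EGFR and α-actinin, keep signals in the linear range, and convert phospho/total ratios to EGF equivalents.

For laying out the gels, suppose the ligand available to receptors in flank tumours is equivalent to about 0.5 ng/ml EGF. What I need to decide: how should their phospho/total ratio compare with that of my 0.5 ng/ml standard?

The calibration assumes that a given ligand concentration keeps the same fraction of receptors phosphorylated in a tumour as in a dish. The clearest difference is time, since tumours see ligand continuously and standards see it for ten minutes. Desensitisation would matter if a large share of receptors were engaged. However, 0.5 ng/ml is only about 80 pM, which on cells with 500,000 receptors should occupy roughly a few per cent. Activated receptors are internalised, but a large unoccupied pool, replenished by synthesis and recycling, replaces them. Dividing by total EGFR also corrects for modest downregulation. The strong peak and decline seen with saturating EGF should therefore be much weaker here.

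Tumour lysate also contains mouse stroma, which contributes α-actinin but little EGFR compared with HSC3 cells. It dilutes the phospho and total signals together, so this error really does largely cancel. Phosphate loss during excision would not cancel, but prompt freezing and inhibitors should keep it modest.

The standards have their own possible bias, because so many receptors can deplete a dilute EGF solution. A million cells carry about 0.8 pmol of receptor, whereas 2 ml of this standard contains about 0.16 pmol of EGF. Only part of that binds in ten minutes, and a generous medium volume keeps the error small relative to the range of the curve.

The flank tumours should therefore give about the same phospho/total ratio as the 0.5 ng/ml standard, well below that at 5 ng/ml. They are best run beside closely spaced low standards, such as 0, 0.1, 0.25, 0.5 and 1 ng/ml, with loading adjusted to give comparable total EGFR signals. The zero lane will show the cells' basal phosphorylation, and the result should be reported as approximate EGF equivalents, as planned.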